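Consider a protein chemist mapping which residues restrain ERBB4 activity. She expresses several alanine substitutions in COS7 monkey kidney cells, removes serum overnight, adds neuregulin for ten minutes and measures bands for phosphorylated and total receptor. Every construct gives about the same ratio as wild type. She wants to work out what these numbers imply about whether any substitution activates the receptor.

Phospho-signal P scales with receptor amount times fractional phosphorylation, and total signal T with amount alone. Thus R = (P/T of variant)/(P/T of wild type) compares phosphorylation per receptor. That quantity depends on culture history, so R = 1 after a pulse cannot exclude R > 1 during sustained deprivation, where growth is tested.

She should therefore measure R there, with and without continuous neuregulin. For COS7, try about four serum-free days. Timing is poorly established, so check when activating S303F separates from wild type. Reproducible R > 1 indicates activation.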